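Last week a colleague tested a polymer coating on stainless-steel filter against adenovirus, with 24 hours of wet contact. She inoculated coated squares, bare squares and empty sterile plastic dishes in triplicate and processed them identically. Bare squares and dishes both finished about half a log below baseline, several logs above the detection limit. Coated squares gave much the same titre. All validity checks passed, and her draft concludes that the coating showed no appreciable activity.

Subtracting the coated log titre from the uncoated one is the usual analysis, and its weakness is that it shows only improvement over the substrate. That matters when the bare material removes much of the virus itself, as steel filter can with coronavirus OC43 during long wet contact. The sign is an uncoated titre far below that on plastic held for the same time. An active coating can then look useless, and a short drying test is warranted.

Here, bare steel and plastic finished together, with plenty of virus left to measure. The small loss from baseline is therefore background decay, and the steel contributed nothing appreciable. An effective coating had several logs in which to show itself.

She should go ahead with the standard calculation, U − C, where U and C are the mean log₁₀ titres per cm² on incubated uncoated and coated squares. No drying run is needed to interpret it. Her conclusion is sound for adenovirus on this filter after 24 hours of wet contact, and the draft can go out with those conditions stated.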